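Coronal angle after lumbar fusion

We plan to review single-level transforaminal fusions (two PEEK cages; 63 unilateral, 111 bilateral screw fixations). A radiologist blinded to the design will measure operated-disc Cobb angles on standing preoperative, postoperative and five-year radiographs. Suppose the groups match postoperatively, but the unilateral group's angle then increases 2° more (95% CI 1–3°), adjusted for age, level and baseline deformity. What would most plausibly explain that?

The obvious explanation is mechanical. Screws on one side resist lateral bending and rotation less well than screws on both, allowing the cages to settle unevenly into the endplates and the disc space to tilt before fusion is solid.

Could reading error produce the difference instead? A single Cobb measurement can vary by roughly 3–5°, but that limits what can be said about one patient. Random error averages down across 63 and 111 patients, and it is already included in the 1–3° interval. Using one radiologist removes differences between readers, and any consistent personal offset cancels when change is calculated. The screws are visible, but a false result would require the reader to exaggerate angles only in unilateral cases and only at five years. That is unlikely in someone unaware of the study design, who found the groups matched postoperatively.

The mechanical reading holds. Unilateral fixation most plausibly maintains coronal alignment slightly less well, through asymmetric cage subsidence, although an average of 2° need not cause symptoms.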